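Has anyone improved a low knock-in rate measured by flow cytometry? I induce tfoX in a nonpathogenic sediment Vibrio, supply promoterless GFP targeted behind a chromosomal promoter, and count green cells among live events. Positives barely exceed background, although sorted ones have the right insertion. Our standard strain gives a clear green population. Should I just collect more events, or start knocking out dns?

Try adding qstR first, since that only means changing plasmids. Uptake genes need QstR as well as TfoX, and some isolates make too little. More events would just measure the same low rate more precisely, while protecting DNA may leave uptake limiting.

Put both genes in one inducible operon. Run it beside tfoX alone and empty vector, matching donor and outgrowth, and compare replicate background-corrected green fractions on a log axis.

Your verified positives are encouraging. Two logs of improvement is possible, but examples are few, so trust your own comparison. Your standard strain probably won't budge.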